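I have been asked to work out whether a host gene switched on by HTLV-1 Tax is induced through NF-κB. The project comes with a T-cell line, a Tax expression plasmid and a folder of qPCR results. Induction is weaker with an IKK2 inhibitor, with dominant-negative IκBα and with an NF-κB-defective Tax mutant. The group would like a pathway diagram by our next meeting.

Before drawing arrows, I should ask what else those treatments have in common. In T cells, NF-κB activity helps keep Tax stable, so all three could remove the inducer itself. A gene driven through another pathway would then fall every time. Neither an NF-κB-independent promoter nor steady Tax mRNA excludes that.

So I need comparisons at equal Tax protein. I'll run a linear-range western and Tax qPCR on the same harvests that supply the target RNA. Labs disagree about this effect, and if my blots show unchanged Tax, I can set it aside.

If Tax drops, I'll transfect decreasing amounts of wild-type plasmid into uninhibited cells, holding total DNA constant, and plot induction against measured protein. That gives an expected fold change at each blocked sample's Tax level.

The fraction retained is (observed fold change − 1)/(expected fold change − 1). Near one, Tax loss could explain everything. Well below one, NF-κB probably contributes something more. With expected induction near baseline, I can't tell. Meanwhile, my slide will say that reduced signaling, reduced Tax or both could be responsible.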